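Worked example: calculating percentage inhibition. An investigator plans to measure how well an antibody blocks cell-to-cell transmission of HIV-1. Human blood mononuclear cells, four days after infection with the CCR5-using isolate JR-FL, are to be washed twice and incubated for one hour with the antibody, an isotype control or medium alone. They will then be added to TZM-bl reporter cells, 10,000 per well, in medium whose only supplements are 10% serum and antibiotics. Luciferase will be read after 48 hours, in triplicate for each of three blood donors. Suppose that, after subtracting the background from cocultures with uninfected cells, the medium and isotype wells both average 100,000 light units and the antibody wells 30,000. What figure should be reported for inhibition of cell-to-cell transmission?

I first need to know what the light represents. Washing removes existing free virus, but the donor cells will release more over 48 hours, and TZM-bl cells respond to Tat whichever route delivers the infection. If free particles supplied 70% of the signal, an antibody that blocked only those could explain the entire drop.

How efficient is that route here, though? Free JR-FL infects TZM-bl cells poorly without a polycation such as DEAE-dextran, with the loss being roughly an order of magnitude or more, and this medium contains none. Released particles must diffuse to the monolayer and attach while losing infectivity over hours. Infected cells settle onto it within roughly an hour and deliver virus directly at contacts, which needs no such help. I therefore expect free virus to contribute little. If it supplied, say, 5,000 to 10,000 units and were completely neutralised, inhibition of the remainder would be about 67 to 68%, hardly a change. Donor supernatant tested alone in the same medium would confirm its size.

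Could the antibody run out as virus accumulates? Even 1 μg/ml in 100 μl is roughly 400 billion molecules, far more than the likely envelope protein in a well, so depletion is implausible. The matching medium and isotype values also show no nonspecific effect of adding immunoglobulin.

With background already subtracted, I calculate 100 × (1 − 30,000/100,000). I would report 70% inhibition of cell-to-cell transmission at the antibody concentration tested, noting that the assay used JR-FL without a polycation.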